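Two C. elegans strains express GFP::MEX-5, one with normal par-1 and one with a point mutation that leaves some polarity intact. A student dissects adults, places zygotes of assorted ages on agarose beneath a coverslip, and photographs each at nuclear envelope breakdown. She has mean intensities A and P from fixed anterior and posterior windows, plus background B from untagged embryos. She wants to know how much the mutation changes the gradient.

Most people would compute R = (A − B)/(P − B) and subtract the strain averages, trusting the shared mount to cancel.

Write each measurement as R = G + C + e. Here G is the strain's undisturbed ratio, e is noise, and C is the effect of compression, which depends on genotype and stage at mounting. The average difference is then ΔG + ΔC. Wild type generally tolerates mounting, so its C is near zero. In a weak mutant compressed during polarity establishment, C may vary between embryos and need not average to zero. Larger samples therefore cannot be trusted to remove it.

To shrink C, compression must start after embryos have polarized in the mother. Maternal pronuclear migration is the practical marker, whereas pronuclear appearance comes too soon. She should therefore stage both strains immediately upon covering, without fluorescence, and keep only zygotes already migrating or older. Younger and uncertain ones are rejected, since waiting cannot change when compression started.

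The size and sign of C are unknown, and only one allele supports the concern. Comparing the mean and spread of R in early and late mounts tests it for hers.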